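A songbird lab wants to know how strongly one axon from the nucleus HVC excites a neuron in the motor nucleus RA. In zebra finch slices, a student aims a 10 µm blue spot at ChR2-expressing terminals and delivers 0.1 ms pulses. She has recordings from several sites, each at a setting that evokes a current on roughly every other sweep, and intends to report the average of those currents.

**1. Why might her average be too low, even without the failures?**

Light-driven release from a terminal need not be all-or-none. Weak photocurrent is thought to depolarize it slowly and reduce calcium entry, yielding delayed, scattered events of miniature size. These can be less than half the unitary response.

**2. What should she measure instead?**

She should build a recruitment curve for every terminal, with 80–100 sweeps at each of several rising pulse energies, detecting events for at least 10 ms. The unitary amplitude is the mean success at the lowest energy where both success size and failure rate have stopped changing and latency is short and consistent. Some failures may persist. Findings differ between labs and may not transfer to finches, so she should check whether her threshold events actually resemble miniatures.

**3. Wouldn't larger responses mean that she has recruited another axon?**

Growth just above threshold does not establish that, although a second step beyond the plateau is suspicious. The small spot provides the isolation. At her working energy, she should shift it 2 µm at a time and confirm that responses disappear within about 10 µm.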